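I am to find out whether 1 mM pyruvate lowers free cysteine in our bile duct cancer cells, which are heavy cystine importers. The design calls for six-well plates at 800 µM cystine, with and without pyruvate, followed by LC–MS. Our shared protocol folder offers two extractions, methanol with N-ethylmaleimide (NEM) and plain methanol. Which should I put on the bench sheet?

An irreversible thiol trap pulls cysteine out of any adduct that reverses during handling, so Cys–NEM tells me about chemically available cysteine. In these cells pyruvate binds cysteine as 2MTDC, and NEM extraction depletes it. With pyruvate, I expect more 2MTDC and less of the irreversible conjugates 1DC and 3GC, with no fall in Cys–NEM. Free cysteine may well drop, but pyruvate might instead drain the triose phosphates that form those conjugates.

I can't match pyruvate, since it is my variable, and plain methanol can't quantify cysteine. So I need both extractions, on parallel wells.

One set gets 80% methanol with 0.5 mM NEM and 2 mM ammonium formate, pH 7. The other gets 500 µL of plain 80% methanol per well, for 2MTDC and triose phosphates. I'll collect spent medium too, because the conjugates are exported.

For relative standards, I'll react 2.5 mM 3,3-D2-cysteine with 1 mM dihydroxyacetone phosphate for 1DC, and separately with 1 mM glyceraldehyde-3-phosphate for 3GC. Each goes into ten volumes of NEM solvent, and then the 3GC solution goes 1:10 into the 1DC solution. Dried samples get 40 µL of this per µL of cell volume, with some plain extract held back unspiked for 2MTDC and triose phosphates. Either extract will do for the conjugates. I'll confirm peaks by retention time and MS/MS.

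What matters most is the size of the bound pool. I'll pre-react a known amount of cysteine with excess pyruvate and take it through both solvents. That lets me estimate how much cysteine the lost 2MTDC signal represents, and express it as a share of Cys–NEM in each condition.

If that share is small, the usual assay stands as my measure of available cysteine. If it is substantial and differs, I'll report 2MTDC separately, and cite lower conjugates as support only if triose phosphates and export stay put.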